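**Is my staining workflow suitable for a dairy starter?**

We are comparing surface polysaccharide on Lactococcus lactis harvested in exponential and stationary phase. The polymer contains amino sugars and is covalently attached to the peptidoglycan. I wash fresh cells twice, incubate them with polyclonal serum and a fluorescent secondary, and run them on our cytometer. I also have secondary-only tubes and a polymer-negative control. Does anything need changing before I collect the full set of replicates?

**Best answer:** Your workflow is fine. Live staining becomes misleading when a capsule is only loosely attached, as with group 4 capsule on deep-rough bacteria, where washing probably removes it. If such a capsule has free amino groups, treating it with dilute formalin beforehand can preserve the signal.

Your polysaccharide is covalently bound to the wall, so ordinary washes won't dislodge it and there is no need to cross-link it first. Keep staining live cells, subtract the secondary-only mean, confirm that the negative strain stays at background, and compare independent cultures at the same settings.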